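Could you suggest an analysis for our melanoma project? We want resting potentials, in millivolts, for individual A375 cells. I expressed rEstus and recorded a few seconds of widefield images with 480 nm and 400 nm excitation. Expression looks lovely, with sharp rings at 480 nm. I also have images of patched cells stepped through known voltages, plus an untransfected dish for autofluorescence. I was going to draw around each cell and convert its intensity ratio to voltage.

Measure only the rings, and use those same pixels at both wavelengths. An interior that looks empty at 480 nm can contain sensor that shines at 400 nm, probably because acidic organelles favor the neutral chromophore. That pool ignores plasma membrane voltage but lowers a filled outline's ratio, which rEstus reads as depolarization. Near −50 mV, a tenth more 400 nm signal can cost you roughly 10 mV.

Your untransfected dish has no sensor, so it cannot correct this. Calibrating on filled outlines would absorb only the average error, leaving each cell's departure from it looking like voltage.

1. Drop about the first second of illumination, while photoswitching settles.
2. On the 480 nm image, trace a band as wide as each ring.
3. Lay it over the 400 nm image. Cut out portions that touch internal spots or lack clear surface labeling.
4. From the surviving pixels, calculate R = (mean F480 − background480)/(mean F400 − background400). Take care over the 400 nm background, since that signal is weak and overlaps autofluorescence.
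5. Treat the patched cells identically, with matching optics and buffered bath pH. Fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Their individual curves should almost overlap.
6. Convert with V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], distrusting ratios near either plateau.
7. Add 1 µM gramicidin to a spare dish. Cells should gather near 0 mV. Examine any strongly positive ones for internal 400 nm fluorescence.

Support for this choice of region is qualitative and comes from HEK293T cells, so look at both channels in your A375 cells. Try several band widths as well. If the ratio falls as you take in more interior, use a narrower band.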